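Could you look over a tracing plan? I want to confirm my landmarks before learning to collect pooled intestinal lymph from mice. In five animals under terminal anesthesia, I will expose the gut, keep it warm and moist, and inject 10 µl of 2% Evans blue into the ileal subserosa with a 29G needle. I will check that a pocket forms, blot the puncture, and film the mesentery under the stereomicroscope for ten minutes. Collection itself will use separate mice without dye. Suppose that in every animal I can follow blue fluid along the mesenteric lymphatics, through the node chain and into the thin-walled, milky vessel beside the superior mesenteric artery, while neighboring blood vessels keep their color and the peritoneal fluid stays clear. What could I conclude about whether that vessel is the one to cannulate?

The strongest part of that observation would be its continuity. Evans blue binds to proteins in tissue fluid, which lymphatics take up, and you would have watched it travel from the gut wall through the nodes into one particular vessel. The milky contents give you separate evidence, because that appearance comes from fat absorbed by the intestine and owes nothing to your injection.

Could the dye reach the same place by another route? A 29G needle is large relative to a mouse's gut wall, so entering a vein or leaking from the puncture is plausible. But venous entry would send blue rapidly along the blood vessels, and yours keep their color. A leak would tint the peritoneal fluid and stain surfaces indiscriminately, whereas your fluid stays clear and the dye follows defined channels. Injection into the lumen would not produce the subserosal pocket you are checking for.

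Ten microliters will raise local tissue pressure, so the dye may move faster than lymph will in your uninjected collection mice. That would matter if you were estimating flow. For locating the duct it matters little, since extra filling moves fluid through existing, valved channels. Your landmarks, the artery and the pale vessel beside it, will still be there without dye.

You are tracing only from the ileum, although you want pooled lymph. However, the vessel lies downstream of the mesenteric node chain, where drainage from the small intestine converges, and its position and contents fit the main mesenteric duct. Some mice have an accessory channel, so you could not claim that one cannula captures the entire intestinal output. You do not need complete recovery to obtain a pooled sample, and injecting more segments would be unlikely to change your choice.

If all five animals show what you describe, you can conclude with high confidence that this is the superior mesenteric lymph duct, carrying intestinal lymph that has passed through the nodes. Keep the tracing plan as it is, and learn to cannulate that vessel.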